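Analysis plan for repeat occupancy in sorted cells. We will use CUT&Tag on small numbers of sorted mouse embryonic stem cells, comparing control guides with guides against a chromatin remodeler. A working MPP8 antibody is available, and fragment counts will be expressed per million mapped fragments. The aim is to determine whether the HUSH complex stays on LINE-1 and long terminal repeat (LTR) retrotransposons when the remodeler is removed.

The primary endpoint will be the change in endogenously tagged TASOR, profiled alongside MPP8 in both groups. Targets will require both subunits in controls, and LINE-1s and LTRs will be summarized separately to keep opposite changes visible.

MPP8 will be secondary because CUT&Tag, like ChIP, detects a protein regardless of its partners. In ChIP-seq of WDR82-deficient mouse embryonic stem cells, the MPP8 share of reads grows at HUSH-bound IAPEz elements while TASOR binding shrinks. MPP8 alone thus indicates a gain where HUSH is leaving.

Will this design certainly give the right reading? TASOR is a defining subunit, so it is a dependable basis for inferring occupancy. Whether the two proteins also diverge after remodeler loss is uncertain. We will check in bulk cultures by ChIP-qPCR of both from the same chromatin, using locus-specific primers at a few HUSH-bound LTRs and comparing percent input between groups. Reduced TASOR with undiminished MPP8 will identify misreporting.

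Any comparison lacking usable TASOR libraries will be reported as MPP8 signal, with no HUSH call at LTRs or TRIM28-bound sites.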